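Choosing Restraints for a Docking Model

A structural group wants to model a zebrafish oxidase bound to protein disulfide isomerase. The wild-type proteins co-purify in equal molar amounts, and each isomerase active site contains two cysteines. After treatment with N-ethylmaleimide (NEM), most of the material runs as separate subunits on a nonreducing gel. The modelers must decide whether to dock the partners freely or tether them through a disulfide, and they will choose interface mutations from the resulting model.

Omitting the tether on this evidence could misdirect the whole project. A resolving cysteine that escapes NEM, apparently through burial, can cleave the neighboring link as the sample denatures. A mostly covalent complex then looks mostly dissociated, even after prolonged blocking.

Settle the chemistry before docking. Substitute alanine for the resolving cysteine at each site in turn. React each purified variant and the wild type with 20 mM NEM (10 minutes, room temperature), then denature in nonreducing SDS buffer (95°C, 5 minutes). For equal loads, the linked share equals one minus the ratio of nonreduced to reduced oxidase monomer. The wild-type share sets only a floor.

Next, mutate the oxidase's candidate linking cysteine. A tether is well supported if this protein is stable but no longer retains the isomerase, and if a resolving-site variant approaches the linkage expected from stoichiometry while migrating like the native complex. Tether the linking cysteine of that site. If the tests disagree, keep both models. Do not weight them by the variant's percentage, which may exaggerate a short-lived bond.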